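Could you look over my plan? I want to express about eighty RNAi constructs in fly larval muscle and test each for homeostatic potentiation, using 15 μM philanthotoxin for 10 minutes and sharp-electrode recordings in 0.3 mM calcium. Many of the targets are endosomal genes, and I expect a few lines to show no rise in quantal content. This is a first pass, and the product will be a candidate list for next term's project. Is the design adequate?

Yes. Low calcium misleads when a block is taken to mean that a gene is required, because some genotypes, including muscle knockdowns of Rab11 or Vps34, compensate at 1.5 mM. That claim would need a retest there with matching magnesium and recording method.

You are only listing candidates, and 0.3 mM catches calcium-sensitive and complete blocks alike. Run the screen as designed. Calculate quantal content as mean evoked over mean miniature amplitude, and list each line in which philanthotoxin shrinks miniatures without raising quantal content while driver controls compensate.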